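A fainter band from the culture medium seems to say that cells secreted less. With the lipid carrier ApoE, that can be wrong. One antibody detects it poorly when it bears sialic acid sugars, possibly because they cover the recognition site. Remove the sugars, and the signal rises with no more protein present.

An empty purification column can mislead as well. Some proteins carry a tag meant to stick to nickel, yet flow straight past, possibly because the tag is hidden or the protein clumps. Incubation with a mild detergent improves their capture.

Both methods depend on one small patch being exposed, and both can make a plentiful protein look rare.

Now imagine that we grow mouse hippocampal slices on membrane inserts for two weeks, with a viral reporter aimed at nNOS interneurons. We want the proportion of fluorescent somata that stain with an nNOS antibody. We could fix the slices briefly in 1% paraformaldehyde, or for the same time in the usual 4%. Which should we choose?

Our small patch is the antibody's site on nNOS, and the counterpart of the sugar coat is crosslinking. In tissue taken directly from mice, 4% paraformaldehyde hides nNOS, probably by masking that site. Cultured slices may differ, but we should suspect an undercount that would make the reporter seem promiscuous.

Notice where the comparison stops. Those two proteins were rescued by an added treatment, whereas the supported remedy for nNOS is gentler fixation from the outset.

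So start with 1%, because brevity alone may not protect the signal. Find the shortest exposure that preserves structure and reporter, and stain sister slices fixed in 4% in the same batch. If masking matters here, the 1% slices should show more overlap. Be ready for pyramidal cells to stain, and use thin optical planes to assign signal correctly. Even then, call the somatic count a minimum, because a neuron may show nNOS only in its processes.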